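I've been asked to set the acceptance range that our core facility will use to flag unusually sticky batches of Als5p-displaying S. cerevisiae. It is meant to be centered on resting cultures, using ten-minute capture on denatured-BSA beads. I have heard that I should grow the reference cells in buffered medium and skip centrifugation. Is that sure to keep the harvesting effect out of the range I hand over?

Yes, it avoids the increase from pelleting, because there is no pellet. One spin with gentle resuspension drives initial adhesion and aggregation up about 1.7-fold in these cells. If I centered the range on spun references, an abnormally sticky batch sampled directly could pass as ordinary.

Whether the increase comes from adhesin clustering or persistent clumps is unsettled, but omitting the spin deals with either. Vortexing also activates the cells, so my transfers need to be gentle.

I'll use supplemented selective synthetic medium with 2% galactose and 50 mM MOPS at pH 5.5, and sample at an OD of at least 1.0. Each 1 ml aliquot gets a bead for every ten cells, then 10 minutes at 170 rpm and 24°C. Since a range needs an estimate of normal variation, I'll run triplicates from several independent cultures.

I will set the limits from those culture means and specify that every incoming batch be grown in the same medium and tested straight from its flask.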